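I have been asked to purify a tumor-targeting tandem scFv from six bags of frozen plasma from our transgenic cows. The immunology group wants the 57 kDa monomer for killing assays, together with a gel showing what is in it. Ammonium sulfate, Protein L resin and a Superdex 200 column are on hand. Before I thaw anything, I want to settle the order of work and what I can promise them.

I can't promise purity from capture and size exclusion. From cow plasma, Protein L delivers bovine IgG, albumin–product complexes and bovine kappa chain with the scFv, despite its listing as a nonbinder of bovine immunoglobulin. I need Protein G too, precisely because my product has no Fc for it to catch.

I'll precipitate at 50% ammonium sulfate saturation, bringing down most product while most albumin stays dissolved. The pellet goes into PBS and onto Protein L. After acid elution, I'll neutralize, exchange into PBS at pH 7.2 and run the material over Protein G. I must keep the flow-through, since that is where the scFv will be, with most IgG gone. Superdex 200 will then give monomer with little albumin.

On the nonreducing gel, I expect a kappa species near 50 kDa, because it stays with the monomer even in a single peak. Whether it changes potency isn't established, but the monomer still directs immune cells to kill antigen-positive tumor cells and spares antigen-negative ones. I'll order Protein G today and tell the immunologists to expect the extra band.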